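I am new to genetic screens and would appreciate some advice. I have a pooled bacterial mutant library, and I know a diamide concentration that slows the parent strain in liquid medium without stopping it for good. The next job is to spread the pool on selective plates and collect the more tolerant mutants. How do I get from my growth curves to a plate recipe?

Divide your liquid dose by ten, then pour fresh plates at 0, 0.25, 0.5, 1, 1.5 and 2 times that value. Copying the liquid dose can leave every plate blank: cultures seem to clear diamide cooperatively, which dispersed cells cannot do. Apply your intended pretreatment, antibiotic and cell number, and keep the recipe yielding distinct colonies without satellites after about 40 hours. Go lower if growth appears only without diamide. Run this check for each strain, because evidence for the ratio is limited, and halving or doubling the right dose can ruin selection.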